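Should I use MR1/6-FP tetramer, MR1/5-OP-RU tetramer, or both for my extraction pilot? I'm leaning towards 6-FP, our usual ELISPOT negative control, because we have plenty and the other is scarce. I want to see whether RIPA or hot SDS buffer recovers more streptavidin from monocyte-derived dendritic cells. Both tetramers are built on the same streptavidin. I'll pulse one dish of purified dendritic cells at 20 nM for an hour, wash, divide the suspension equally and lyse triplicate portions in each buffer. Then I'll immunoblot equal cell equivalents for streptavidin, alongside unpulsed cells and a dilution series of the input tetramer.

The difference between 6-FP and 5-OP-RU matters to a MAIT cell's receptor, which purified dendritic cells lack. These cells should take up either tetramer largely by macropinocytosis and other routes indifferent to the ligand in the groove. The blot then detects streptavidin, which is the same in both, so being an ELISPOT negative control does not make 6-FP a blank here.

Say hot SDS gives the stronger band. Unequal uptake can hardly explain it, because every portion comes from one pulsed dish. An endogenous cross-reacting protein would appear in the unpulsed cells. Some signal could be surface-bound tetramer, but that is shared equally too, and the question concerns total recovery. What could imitate better extraction is streptavidin's unusual stability: it can remain tetrameric in SDS unless thoroughly heated. A hot lysate could then show more monomer than a mildly heated RIPA lysate containing just as much protein. That risk is the same with either ligand.

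If RIPA wins or the buffers tie, I would wonder about saturated bands concealing a difference, but the input dilution series will show whether I am in the responsive range. And if both are blank, low uptake is plausible, since 20 nM is only about a microgram of streptavidin per millilitre and the cells will retain a small fraction. The same standards would distinguish failed detection from recovery below the detection limit. I see no reason to expect 5-OP-RU to rescue a weak signal. Its specific contribution would be binding to any stray MAIT cells, which would tell me nothing useful about dendritic cell extraction.

The two ligands might give MR1 somewhat different stability, but I am not measuring folded MR1, and both buffers receive identical starting material. Running both tetramers would spend the scarce reagent without helping me choose a buffer.

I would use 6-FP alone. My one precaution would be to bring both sets of lysates and the standards into the same final SDS sample buffer and boil them thoroughly and identically before loading.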